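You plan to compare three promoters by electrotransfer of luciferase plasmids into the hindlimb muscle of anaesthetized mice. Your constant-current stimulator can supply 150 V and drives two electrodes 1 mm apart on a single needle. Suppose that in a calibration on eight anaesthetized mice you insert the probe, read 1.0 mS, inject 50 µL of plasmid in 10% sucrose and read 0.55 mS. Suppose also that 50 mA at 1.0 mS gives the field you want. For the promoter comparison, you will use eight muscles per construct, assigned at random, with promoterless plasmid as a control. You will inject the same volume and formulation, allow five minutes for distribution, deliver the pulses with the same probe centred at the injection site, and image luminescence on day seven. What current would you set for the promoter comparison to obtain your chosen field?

With fixed electrode geometry, the field follows the voltage across the tissue, which is current divided by conductance. My target of 50 mA at 1.0 mS corresponds to 50 V, or nominally 500 V/cm across the millimetre gap. At 0.55 mS, the same voltage needs 27.5 mA, whereas 50 mA would produce about 91 V. The stimulator can supply either, so its limit neither obstructs me nor protects the muscle.

The fall in conductance makes physical sense, because sucrose solution carries few ions and displaces salty extracellular fluid. With eight mice and the same probe, I have little reason to blame chance or geometry. But will the conductance still be 0.55 mS when I pulse? The calibration includes no stated wait after injection, and the comparison includes five minutes.

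Small ions diffuse roughly a millimetre in that time. A 50 µL sphere has a radius of about 2.3 mm, and fluid spreading between muscle fibres forms much thinner layers than that. These mice also have working circulation, which resupplies salt and carries sucrose away. I therefore expect conductance to climb back towards its original value during the very interval I have allowed for distribution, although I cannot calculate how far.

If it recovered fully, 27.5 mA would give only 55% of my chosen field. Permeabilization depends steeply on field, so expression could fall enough to leave a weak promoter indistinguishable from the promoterless control. Randomization would spread that loss among the constructs without removing it. Assuming full recovery has its own cost, since 50 mA at 0.7 mS would overshoot by about 40% and could injure fibres.

I am fairly sure that 27.5 mA would be too low, and much less sure of the exact replacement, but the probe can supply it. I would read conductance in each muscle at five minutes, immediately before pulsing, and set the current to that reading multiplied by 50 V. That means 40 mA at 0.8 mS, and the original 50 mA if the muscle has returned to 1.0 mS.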